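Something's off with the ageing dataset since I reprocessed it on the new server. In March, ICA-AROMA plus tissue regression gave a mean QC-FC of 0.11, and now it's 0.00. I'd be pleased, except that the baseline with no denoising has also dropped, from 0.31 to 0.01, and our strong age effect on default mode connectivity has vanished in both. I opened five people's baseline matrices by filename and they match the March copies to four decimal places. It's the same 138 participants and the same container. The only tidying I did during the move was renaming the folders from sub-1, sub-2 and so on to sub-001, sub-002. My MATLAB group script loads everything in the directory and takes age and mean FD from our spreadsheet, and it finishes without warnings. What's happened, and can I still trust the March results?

Almost certainly, the renaming has paired matrices with the wrong spreadsheet rows. MATLAB previously listed sub-1, sub-10, sub-100 and so on, whereas padded names come in numerical order. If your spreadsheet follows the old order, age and FD are now shuffled, erasing both associations.

March is probably sound, because mismatched rows would hardly produce a QC-FC of 0.31 and a strong age effect. To confirm, compare the spreadsheet's IDs with the old alphabetical order, then load the new matrices in that order. You should recover 0.31 and the age effect, though the AROMA value may land a few hundredths from 0.11 because its ICA starts randomly. If the baseline doesn't return, check whether the spreadsheet has been re-sorted since March.

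Fix the script by building each path from the spreadsheet ID with sprintf('sub-%03d', id), and assert exactly one file per participant. You shouldn't need to reprocess anything.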